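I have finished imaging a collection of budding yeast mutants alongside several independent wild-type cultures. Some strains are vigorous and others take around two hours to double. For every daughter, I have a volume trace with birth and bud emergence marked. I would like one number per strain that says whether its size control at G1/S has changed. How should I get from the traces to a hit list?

Build that number from elapsed G1 time, comparing only daughters of similar birth volume. Their timing is almost unaffected by moderate slowing of growth, but their log volume gain falls in proportion to growth rate. A list based on gain or budding size would fill with sluggish strains posing as inhibitor mutants, and would miss some that are really delayed.

For each strain, gather at least 100 daughters with 100 or more minutes of footage remaining at birth. Find where its 10th-to-90th percentile birth range overlaps wild type's, and lay ten equal-width bins across that stretch. Your number is the mean, over bins, of mutant median duration minus wild-type median duration. Negative suggests a lost restraint, and positive a lost activator.

Next, pool binwise rank-sum P values with Fisher's method, trying 0.001 as the threshold. Put your wild-type cultures through the same calculation to see how large chance scores get, and confirm hits with 300 daughters.

Finally, film wild type on carbon sources spanning your strains' growth rates to check that size-matched timing holds steady. Support for this covers only daughters at doubling times of 86–124 minutes, so flag anything slower.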